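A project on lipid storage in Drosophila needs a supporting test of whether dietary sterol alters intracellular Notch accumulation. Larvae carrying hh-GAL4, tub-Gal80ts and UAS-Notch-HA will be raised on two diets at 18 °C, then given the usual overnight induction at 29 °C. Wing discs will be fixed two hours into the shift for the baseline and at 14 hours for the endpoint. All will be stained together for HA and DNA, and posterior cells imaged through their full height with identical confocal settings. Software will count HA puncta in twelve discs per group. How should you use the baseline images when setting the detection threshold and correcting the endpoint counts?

Your baseline could serve as a blank only if it contained no Notch-HA, so start with what has happened after two hours at 29 °C. Gal80ts repression lifts gradually, and transcription, translation and trafficking add further delay, so the signal will probably be weak. It need not be zero, however. Some protein may already have been made, and any leak at 18 °C has had days to reach endosomes. Diet could influence either contribution through developmental rate or Notch turnover.

If you raise the threshold until those discs look empty, you may therefore be defining real, dim Notch puncta as background. That would undercount the endpoint, and could do so unequally if sterol changes how Notch is divided between many faint vesicles and a few bright ones. Subtracting baseline counts has a related problem. Puncta turn over and fuse during the next twelve hours, and the counts come from different discs, so they are not a fixed background carried into the endpoint. You could subtract part of the diet effect itself.

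Staining together and using identical settings deal with most technical variation, and imaging the full cell height prevents an apical or basal redistribution from looking like a change in number. Neither tells you which faint spots are nonspecific. For that you already have suitable tissue, because hh-GAL4 is restricted to the posterior compartment. Anterior cells share each disc's diet, fixation and staining without expressing the transgene.

Using the two-hour discs as a blank carries an avoidable risk of removing real signal, so use them neither to set the threshold nor to correct the counts. Include an anterior region away from the boundary in your stacks, set one threshold from those regions with diet labels hidden, and apply it throughout. Compare the endpoint counts between diets, and report the baseline separately as an early induction time point.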